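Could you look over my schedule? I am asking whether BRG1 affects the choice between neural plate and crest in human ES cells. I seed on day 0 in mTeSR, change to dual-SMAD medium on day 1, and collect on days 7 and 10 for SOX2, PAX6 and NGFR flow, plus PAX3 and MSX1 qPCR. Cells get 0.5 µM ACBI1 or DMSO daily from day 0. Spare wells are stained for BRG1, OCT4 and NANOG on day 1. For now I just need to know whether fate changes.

Dosing from day 0 is the standard design, and it can miss an effect when day 0 is also the moment cells receive the differentiation signal. They may then start choosing a fate before BRG1 loss has taken effect. Your day 0 is spent in mTeSR, however, and the SMAD inhibitors arrive a day after the compound. That problem does not arise, so run the schedule as written.

1. Seed both groups at equal density, match their DMSO concentrations, and supply fresh compound at each feed.
2. Read your day 1 stains as planned, looking for absent BRG1 and retained OCT4 and NANOG.
3. At both harvests, count NGFR-positive cells within the SOX2/PAX6 double-negative gate and express them as a fraction of all live cells. Crest is likely to be a minority, which PAX6 alone could hide.
4. Compare that fraction and your two transcripts with vehicle across independent differentiations.

If fate shifts, follow up with SMARCA4 knockdown before crediting BRG1 specifically, because ACBI1 degrades SMARCA2 and PBRM1 as well.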